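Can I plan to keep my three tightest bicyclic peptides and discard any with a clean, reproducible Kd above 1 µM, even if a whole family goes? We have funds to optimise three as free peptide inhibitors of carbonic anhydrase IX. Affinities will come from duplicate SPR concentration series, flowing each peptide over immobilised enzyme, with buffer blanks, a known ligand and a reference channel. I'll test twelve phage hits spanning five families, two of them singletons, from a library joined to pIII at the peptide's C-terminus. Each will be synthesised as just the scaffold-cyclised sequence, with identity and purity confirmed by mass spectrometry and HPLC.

During selection, each peptide met the enzyme with its C-terminus attached to pIII, possibly alongside other copies. After synthesis, it arrives alone, without the linker, neighbouring protein or any help from multivalency, and with a new terminal group. A hit that depended on those features may now bind weakly, and related sequences could all fail together. That would matter if the aim were to explain their enrichment. Here the intended product is a free peptide, so the synthesised molecule is the relevant starting point, and rebuilding the phage context would spend money recovering affinity that the product may never have.

Before injection, the peptide could be misassembled or impure, but mass spectrometry and HPLC largely exclude that. In the flow cell, it could meet enzyme damaged by immobilisation, which the known ligand would expose. Drift, bulk refractive changes and sticking to the chip are addressed by the blanks and reference channel. Aggregation usually produces irregular or poorly saturating responses, which would not qualify as a clean, reproducible Kd. A well-behaved value above 1 µM is therefore credible evidence of a weak starting point.

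Losing a family reduces diversity, and a singleton may be a poor representative of what its motif could achieve. Nevertheless, three funded places already require at least two of the five families to go, and hypothetical improvement is a weak reason to displace a measured, tighter binder.

The remaining risk lies in where the peptide lands. Both phage capture and direct SPR reward attachment to any accessible surface of carbonic anhydrase IX. A peptide could sit tightly away from the catalytic cleft while carbon dioxide continues to reach the zinc, and running the known ligand separately would not reveal this.

Apply the 1 µM cutoff even if a whole family goes, and take the three tightest survivors into a carbon dioxide hydration assay before committing the optimisation funds. Keep each one that inhibits, and replace any that does not with the next tightest peptide that meets the cutoff and inhibits the enzyme.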